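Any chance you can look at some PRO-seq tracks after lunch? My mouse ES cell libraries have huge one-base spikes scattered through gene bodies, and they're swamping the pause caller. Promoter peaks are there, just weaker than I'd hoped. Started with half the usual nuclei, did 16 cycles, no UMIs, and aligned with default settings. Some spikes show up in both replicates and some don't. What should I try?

I can't view the tracks here, but my best bet is PCR jackpots from low input for the unshared spikes, and abundant small RNAs or mismapping for the shared ones. I'd work through these in order.

1. Inspect the top 20 to 50 spikes. Identical inserts in just one replicate suggest jackpots, while varied RNA 5′ ends sharing a 3′ end in both could be real pauses. Check mapping quality and overlap with RepeatMasker and small RNA annotations.

2. Remove contaminants. Intronic snoRNAs are classic culprits because their mature 3′ ends pile up on one base. Filter against rDNA, then mask snoRNA, snRNA, tRNA, miRNA, 7SK and 7SL loci. Check B2 elements too, since Pol III also runs on.

3. Realign more strictly. Trim adapters, discard inserts under about 18 to 20 nt, align end to end, and keep MAPQ of at least 20 with Bowtie2. Confirm that you're reporting the RNA's 3′ base on the correct strand.

4. Handle the remaining jackpots by requiring support in both replicates, and restrict promoter pause calling to roughly the first 150 bases after the TSS. Avoid coordinate deduplication for the final analysis, because without UMIs it also flattens real pauses.

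5. Renormalise and replot the TSS profile. A clear peak around 20 to 60 bases downstream, with pausing indices that agree between replicates, means the data are probably usable at window level. Your promoters may only have looked weak because the spikes took so much of the signal.

If coverage is still sparse, remake the libraries, since deeper sequencing will mostly buy duplicates. Go back to full input, add UMIs, keep the streptavidin washes stringent, and choose the cycle number from a test amplification. A control without biotin nucleotides will show which spikes are carried-over RNA.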